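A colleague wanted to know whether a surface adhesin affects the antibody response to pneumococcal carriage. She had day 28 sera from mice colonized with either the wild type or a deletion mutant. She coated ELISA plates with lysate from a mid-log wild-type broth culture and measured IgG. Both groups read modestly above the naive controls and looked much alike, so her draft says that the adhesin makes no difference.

Antibodies induced by carriage tend to react more strongly with biofilm lysate than with broth lysate, because pneumococci in the nose grow as aggregates and biofilms, with a different protein profile. Her plates may be short of the very antigens that distinguish the groups, so the conclusion is premature.

She should retest the stored sera on both coatings. First, she needs to confirm by crystal violet staining that her wild type forms good biofilms, since a poor former adds little signal. She can then harvest the washed adherent layer from a 24-hour static dish, lyse it and a mid-log culture identically, and coat each at 2 µg/mL. Both mouse groups and the naive controls go on these same wild-type lysates, at an unsaturated dilution near 1:1,000.

The revised draft should give both background-corrected signals and each mouse's biofilm-to-broth ratio, along with carriage density to check for unequal exposure. Evidence for the coating effect is limited, and her mutant may truly induce a normal response. Broth lysate alone cannot establish that.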